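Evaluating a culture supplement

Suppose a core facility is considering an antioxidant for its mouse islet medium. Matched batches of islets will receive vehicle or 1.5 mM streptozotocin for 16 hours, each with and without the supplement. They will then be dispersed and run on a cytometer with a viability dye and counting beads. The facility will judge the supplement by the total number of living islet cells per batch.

The endpoint here is living islet cells of any kind. Cell identity matters when islet death is to be called beta-cell death, because in mouse islets this exposure kills nearly all cells, including non-beta cells, whereas 1 mM selectively reduces beta cells. The facility makes no such attribution, so the ordinary live/dead count answers its question.

Pool the islets with any shed cells, obtain bead-corrected living counts, and divide each streptozotocin count by that of its matching vehicle control. If this ratio is reproducibly higher with the supplement, conclude that it preserves overall islet viability.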